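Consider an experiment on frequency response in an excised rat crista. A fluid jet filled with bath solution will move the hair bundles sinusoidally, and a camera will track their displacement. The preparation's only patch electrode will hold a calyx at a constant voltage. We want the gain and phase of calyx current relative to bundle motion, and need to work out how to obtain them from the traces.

Begin with what drives the recorded current. In a paired recording, the stimulus is a voltage applied to a hair cell pipette, whose leak follows I = V/R. If seal loss reduces R to roughly 10 MΩ, then 100 mV drives about 10 nA. In young mouse crista, stepping such a pipette can evoke calyx currents that look like transmission, so paired work requires a check of the presynaptic seal.

Here the stimulus is moving fluid. No electrode commands the hair cell's voltage, so that leak term does not exist. Bundle motion gates transduction channels, the hair cell's potential changes, and the calyx responds. The ordinary input–output calculation follows.

Write the displacement as x(t) = X sin(2πft). For small motions, fit the averaged calyx current with I(t) = I₀ + A sin(2πft + φ), taking inward current as positive. The gain is A/X, and φ is the phase relative to displacement.

Apply the usual calyx stability and series resistance criteria, and report A/X and φ at each frequency.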